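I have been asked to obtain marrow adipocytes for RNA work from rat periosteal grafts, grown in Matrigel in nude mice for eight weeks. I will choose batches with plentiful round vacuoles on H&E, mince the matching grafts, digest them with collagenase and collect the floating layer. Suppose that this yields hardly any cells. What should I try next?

I could adjust the digestion, but my expectation of a good yield rests wholly on seeing circles. When a shape stands in for an identity, other things with that shape make the target seem plentiful. Automated pollen counts do this when they include small stained blobs among the viable grains.

My circles could be non-fat spaces, probably Matrigel that has never been resorbed. These can persist at eight weeks. If they account for the holes, I could spend every graft optimising the recovery of cells that were never there.

So I will first stain the existing paraffin blocks for perilipin. I will also freeze part of the next graft for Oil Red O, since the blocks have lost their lipid, and process a fat pad alongside both. Positive rims and lipid would justify working on the isolation. If both stains are negative while the control works, I need another source of adipocytes. Even with real fat, I will call it marrow fat only after finding blood precursors, megakaryocytes and sinusoids around it, because packed cells could simply be inflammation.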